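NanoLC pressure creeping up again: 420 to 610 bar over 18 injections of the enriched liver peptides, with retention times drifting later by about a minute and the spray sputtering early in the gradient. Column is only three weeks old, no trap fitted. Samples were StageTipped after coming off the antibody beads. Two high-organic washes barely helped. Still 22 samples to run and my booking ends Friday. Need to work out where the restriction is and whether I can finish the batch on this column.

My best bet is a partly blocked column inlet, from bead or StageTip fines, or antibody and liver lipid that survived cleanup. That fits the steady rise and the failed organic washes. You may well finish on this column, but at roughly 10 bar per injection you are heading for 840 bar, so check your system and column limits.

Locate the restriction first. At your usual flow and starting solvent, record the pressure, then remove the emitter if it is separate, the column and the transfer line in turn, depressurising each time. The column should account for most of the original 420 bar, so look for the part holding the extra 190. If it is the emitter or a line, replace it. The emitter is my second suspect given the sputtering, and upstream tubing or the valve is third.

If it is the column and the inlet can be cut, trim 1 to 2 cm. Backflush only if the manufacturer allows it, and never with an unfritted inlet. Otherwise, try several isopropanol injections at reduced flow, away from the source. Give this two hours at most, then fit a spare, which is worth finding today.

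Protect the column by spinning the remaining samples at 16,000 g or more for 10 minutes and transferring them to fresh vials, leaving a few microlitres behind. I would only repeat the StageTips on cloudy samples, since enriched peptides are easily lost. Add an inline filter or trap if you have one, accepting a retention shift.

Carry on if pressure is stable over a blank and two standards, with normal peak widths and steady spray. If sputtering persists, purge the pumps, check for leaks and change the emitter before risking samples. Run the rest in randomised order with a standard every six or so, and widen any scheduled windows. If you change columns, record it as a batch factor and rerun a couple of earlier samples if any material remains.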